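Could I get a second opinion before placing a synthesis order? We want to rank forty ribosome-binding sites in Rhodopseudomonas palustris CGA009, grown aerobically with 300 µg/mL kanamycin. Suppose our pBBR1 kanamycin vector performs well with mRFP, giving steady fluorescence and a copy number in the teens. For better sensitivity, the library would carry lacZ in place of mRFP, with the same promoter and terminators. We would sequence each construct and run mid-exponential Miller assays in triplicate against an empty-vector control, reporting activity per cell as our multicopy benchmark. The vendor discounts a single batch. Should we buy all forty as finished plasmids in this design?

What has the mRFP result established? It shows that this backbone holds up with a small, fairly harmless insert. The order assumes the same copy number will hold with lacZ.

Is lacZ just a more sensitive label? I don't think so. It is about 3 kb, against roughly 0.7 kb for mRFP. It encodes a large tetrameric enzyme that costs much more to make. Strong ribosome-binding sites would raise that cost. Cells with fewer plasmids or damaged inserts could then outgrow the rest.

Wouldn't kanamycin prevent that? Only partly. It selects for enough resistance to grow, which may need far fewer copies than the teens. R. palustris is also fairly tolerant of several antibiotics, so a high dose need not mean tight selection. Growth alone wouldn't convince me that the plasmid was well maintained.

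Would the planned checks notice? Sequencing confirms the construct, but not its abundance in the assayed culture. The empty vector handles background activity, but carries none of the burden. Triplicates could all share the same bias. What about pigment interfering with the assay? Aerobic growth keeps it low, and the control covers most of the remainder.

How much would this matter? Activity per cell combines translation with gene dosage. If dosage falls across the library, the multicopy benchmark is wrong. If it falls most for strong sites, the ranking could compress or reorder. I can't say this will happen, but I think the risk is too substantial to stake forty plasmids on.

I would not buy the full batch yet. I would first order three lacZ constructs with predicted weak, medium and strong sites. Then I would measure plasmid copies per chromosome by qPCR at the assay harvest, alongside the mRFP vector. If the numbers are comparable, buy the rest. If they drop, build the library with mRFP.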